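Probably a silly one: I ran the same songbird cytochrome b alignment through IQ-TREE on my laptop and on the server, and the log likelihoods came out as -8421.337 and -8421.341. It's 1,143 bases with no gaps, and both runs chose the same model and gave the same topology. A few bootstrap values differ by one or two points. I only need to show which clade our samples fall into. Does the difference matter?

No, a difference of 0.004 log likelihood units doesn't matter. IQ-TREE starts each run from a different random seed and stops optimising once improvements become tiny, so runs often finish at slightly different values. Different processors or program versions can have the same effect.

Bootstrapping also uses random resampling, so shifts of a point or two are expected. Getting the same model and topology twice is reassuring, and you can use either run. I'd take the one at -8421.337, since it is marginally higher, and report its support values throughout.

What matters for your question is the support for the clade containing your samples and the reference sequences. The usual thresholds are 95 or more for ultrafast bootstrap and about 70 or more for standard bootstrap, so say which you used. If that node is borderline, run with -B 5000 -alrt 1000 for a steadier estimate and a second test, looking for SH-aLRT of at least 80.

For the figure, root the tree on your outgroup in FigTree or iTOL, because IQ-TREE's output is unrooted. Record the version, model, replicate count and seed from the log. To repeat a run exactly, use the same machine and version, with a single thread and that number supplied through -seed.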